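A microbiologist would assume that a mutant growing happily on transferrin doesn't need the receptor it lacks. Yet on plates with barely enough iron chelator, it probably lives on iron that escapes from transferrin and enters through another transporter. With more chelator, the mutant fails while normal cells grow. What I take from this is that an endpoint reachable two ways can't reveal the worth of either until the other is closed.

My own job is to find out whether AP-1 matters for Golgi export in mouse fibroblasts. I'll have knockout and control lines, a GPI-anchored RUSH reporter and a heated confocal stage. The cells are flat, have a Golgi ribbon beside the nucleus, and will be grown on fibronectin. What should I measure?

Golgi emptying would be my colony growth, and AP-1 my receptor. The stray iron has a known counterpart in HeLa cells, where losing AP-1 leaves cargo exiting in microtubule-dependent, apparently unsorted tubules, at a speed that hides the defect. For fibroblasts that is only a suspicion, but it could make me discard a real contributor.

I'll therefore fit Golgi decay in both lines, with and without nocodazole, starting from 10 µM added four hours before release and kept on. Just as normal bacteria must still grow, my controls must still export once their stacks scatter. If masking occurs, the knockout should lag proportionally more in the drug. Before calling AP-1 minor, I'll also check untreated knockouts for tubules that mix my reporter with VSVG.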